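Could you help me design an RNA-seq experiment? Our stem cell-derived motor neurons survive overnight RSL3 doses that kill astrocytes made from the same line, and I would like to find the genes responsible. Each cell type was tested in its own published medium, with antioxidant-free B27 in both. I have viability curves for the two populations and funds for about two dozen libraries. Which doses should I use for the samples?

First establish that the survival gap belongs to the cells. Motor neuron recipes often include β-mercaptoethanol (BME), which can blunt direct GPX4 inhibition by RSL3 even when the B27 lacks antioxidants. Sequencing would find plenty of differences between these cell types even if an additive explained their survival.

Compare both ingredient lists for thiols and antioxidants. If BME appears, retest each population with and without it, ideally in a shared base medium. Findings elsewhere are inconsistent, which makes your own comparison the deciding one. Replace the old medium fully, keep BME out of the omission arm's dilutions, and confirm that vehicle-treated cells tolerate the switch.

Expose for 24 hours to twofold dilutions from 2 µM down past 1 nM. Fit EC50s to 100 × (treated − blank) / (vehicle − blank), using controls matched to cell type and medium, and include 1 µM ferrostatin-1 rescue wells.

If the gap persists without BME, choose sequencing doses from those curves and collect before cells die. If it closes, save the libraries.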